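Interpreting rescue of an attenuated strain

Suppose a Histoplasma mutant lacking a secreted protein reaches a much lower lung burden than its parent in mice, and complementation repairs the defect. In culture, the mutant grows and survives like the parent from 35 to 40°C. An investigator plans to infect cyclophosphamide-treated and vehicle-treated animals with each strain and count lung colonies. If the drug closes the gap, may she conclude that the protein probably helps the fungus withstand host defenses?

First compare the mutant's temperature tolerance with the temperatures it will meet. Healthy mice approach 38°C nightly, and cyclophosphamide cools them by about 1°C, so a strain that grows at 37°C but fails at 38°C may be rescued by cooling. This mutant matches its parent from 35 to 40°C, leaving no heat defect to relieve. Proceed as usual, subtracting mean log10 mutant burden from mean log10 parent burden within each treatment. If the drug shrinks that deficit, she can reasonably conclude that immunity restrains the mutant.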